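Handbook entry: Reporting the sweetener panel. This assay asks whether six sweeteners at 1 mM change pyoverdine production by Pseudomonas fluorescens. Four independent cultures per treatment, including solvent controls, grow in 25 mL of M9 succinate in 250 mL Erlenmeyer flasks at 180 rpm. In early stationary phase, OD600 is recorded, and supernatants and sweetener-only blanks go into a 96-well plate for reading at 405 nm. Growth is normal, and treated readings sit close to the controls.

A negative result needs a second vessel when the bacteria grew in wells, where restricted aeration may depress control production and mask inhibition. These cultures grew in shaken flasks at one-tenth fill. The plate only held supernatant for reading, so the ordinary analysis applies and no regrowth is needed.

1. Subtract the matching sweetener blank from each A405, so that absorbance or scattering by the compound is not counted as pigment.
2. Divide by the OD600 of the source flask, because denser cultures can contain more pigment without making more per cell.
3. Calculate R as the treated mean divided by the solvent control mean. Express the reduction as 100 × (1 − R) percent, which puts all sweeteners on one scale.
4. Obtain a confidence interval from the four independent cultures. Repeated wells from one flask reflect only pipetting and reading error.
5. Report no substantial effect wherever the interval excludes a meaningful change. Call a wider interval inconclusive, since it leaves an effect possible.
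6. State the strain, dose, medium, fill and shaking speed, because these define the scope of the finding.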